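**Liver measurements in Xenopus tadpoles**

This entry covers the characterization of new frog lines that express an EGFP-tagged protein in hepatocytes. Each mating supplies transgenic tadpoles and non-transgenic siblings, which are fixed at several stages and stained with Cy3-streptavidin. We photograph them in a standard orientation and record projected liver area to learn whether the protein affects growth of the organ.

1. Preserve EGFP by omitting peroxide, and use anti-GFP if processing quenches it. You need a second label because streptavidin depends on hepatocyte biotin, and staining can disappear in transgenics alone. Zebrafish livers overexpressing UHRF1 lose it between days 5 and 7.
2. Process siblings alongside and capture both channels at every stage. This helps distinguish biological loss from a failed stain. If Cy3 fills every liver, use it throughout.
3. Keep animals with green but unstained livers, and note that phenotype. Scoring them as zero exaggerates shrinkage, and excluding them removes affected animals.
4. At a stage with both signals, outline each transgenic liver independently in each channel and find d = ln(EGFP area / Cy3 area). Require no size trend and a confidence interval for exp(mean d) near one relative to the effect sought. Otherwise, a label difference could pass for altered growth.
5. If this holds, measure transgenics by EGFP and siblings by Cy3 at all stages, recording the labels. If it fails, use sections, which need neither label.
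6. Dissect some older tadpoles to confirm the outlines. This approach rests on one zebrafish model, and EGFP can miss silenced or dedifferentiated tissue.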